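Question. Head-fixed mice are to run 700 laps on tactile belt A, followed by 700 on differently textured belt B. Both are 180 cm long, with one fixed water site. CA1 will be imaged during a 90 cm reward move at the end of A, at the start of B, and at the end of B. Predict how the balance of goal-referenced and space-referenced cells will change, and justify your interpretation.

Model answer. The later condition has two properties, being new and having a predecessor, and practice removes only one. Effects of newness should fade with exposure, while effects of prior learning need not.

It is therefore unsafe to assume that late B will resemble A. The direction of any difference has to come from observation. A first belt can give broadly similar shares of the two classes, whereas on a second about half of retained place cells can follow the goal and very few stay with the cues. That bias can survive matched training. Calling early B a novelty response, or merging late B with A as familiar, would conceal it.

The prediction is tentative. Evidence is sparse, and laboratories differ for unknown reasons, with spatial coding persisting in virtual reality. The third test is the local check: recovery supports novelty, and persistence supports history, though not permanence.

To make that test interpretable, counterbalance the textures and retest a control group kept on A, because by then the mice will have had two earlier reward moves. Record about 100 laps before and after each move. Set a tolerance from a fixed-reward session, typically 15 cm. Among cells with reliable fields in both blocks, circular shifts of up to 15 cm then count as space-referenced, those of at least 75 cm as goal-referenced, and the rest as intermediate. Chance puts a sixth in each referenced class. Report all three fractions per mouse, keeping A, early B and late B apart.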